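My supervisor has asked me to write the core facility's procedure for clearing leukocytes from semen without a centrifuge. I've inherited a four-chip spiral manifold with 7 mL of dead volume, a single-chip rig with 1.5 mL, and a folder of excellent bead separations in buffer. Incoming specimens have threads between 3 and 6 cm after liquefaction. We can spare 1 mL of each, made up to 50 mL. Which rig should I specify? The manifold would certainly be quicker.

I first need to know how many passes to allow, and the buffer results can't tell me. With threads above 2 cm, leukocyte-sized particles may swing outward despite dilution. In the thickest specimens, most could initially follow the sperm, whose recovery would still look fine. One or two passes go toward conditioning the liquid, apparently by shedding gel, before separation gets going.

So I'll budget for four, returning the outer output to the feed and dumping the inner. Halving each time gives 25, 12.5, about 6, and about 3 mL. The manifold runs short after two, just when purification should begin. I'll specify the single chip at its washed-cell flow rate.

For validation, I'll add fluorescent 10-µm and 6-µm beads, count beads and sperm each round, and photograph the larger beads regaining the inner wall. I'll multiply the separately measured retention fractions and stop at our purity target, with extra dilution or prewashing as the fallback. The gel explanation is unproven and chips differ, so sign-off will require real leukocyte counts.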